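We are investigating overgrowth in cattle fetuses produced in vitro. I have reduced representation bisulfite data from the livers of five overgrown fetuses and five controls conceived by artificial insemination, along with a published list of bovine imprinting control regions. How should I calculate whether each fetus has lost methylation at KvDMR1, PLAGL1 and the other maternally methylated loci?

First find out whether the imprinted methylation continues outside your listed intervals. Their limits are estimates, and your best-covered CpGs may sit just beyond them. Strict filtering could then make an affected locus look unmeasurable.

For each locus, graph all covered CpGs by fetus, taking in any gaps between entries and 1–2 kb on both sides. Look for consecutive sites near 50% in controls that drop sharply in affected animals, remembering that fetuses may lose different imprints. Combine entries when the sites between them follow that pattern. Move an outer limit to the last adjoining CpG that shows it reproducibly. Adding a fixed margin everywhere would mix in nonimprinted sequence.

Next, freeze the coordinates and keep CpGs with at least 20 reads in all ten animals. Each fetus's score is the mean of 100 × methylated reads / total reads at those sites, whatever their significance. Give scores and site counts for both published and adjusted intervals.

This practice rests on limited mouse evidence, so check consequential adjustments in other fetuses or with reads whose SNPs distinguish the alleles.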